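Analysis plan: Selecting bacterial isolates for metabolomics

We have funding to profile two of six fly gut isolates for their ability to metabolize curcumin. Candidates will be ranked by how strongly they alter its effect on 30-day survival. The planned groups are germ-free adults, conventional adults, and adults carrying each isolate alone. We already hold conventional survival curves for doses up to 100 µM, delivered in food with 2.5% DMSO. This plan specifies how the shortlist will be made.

The natural first move is to reuse the existing formulation and rank isolates by survival gained over germ-free flies. However, 2.5% DMSO can itself kill germ-free adults while sparing conventional ones, so that ranking could reward protection from solvent. An untreated arm would flag this without rescuing the ranking.

All groups, including a new conventional cohort, will therefore receive 0.25% DMSO. The top stock will be 100 µM / 0.0025 = 40 mM, fully dissolved before filtration. Because this level is not proven harmless, a 30-day germ-free pilot on our diet will first compare it with solvent-free food.

Analysis will proceed separately by sex:

1. Compare vehicle and solvent-free survival within all eight groups. Flies carrying one isolate can fare worse on vehicle than germ-free flies.
2. If the vehicle reduces survival anywhere, lower it throughout and repeat before ranking.
3. At each dose, calculate day-30 survival on curcumin minus survival on that group's vehicle.
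4. Subtract the germ-free effect from each isolate's effect, and shortlist using these differences and their confidence intervals.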